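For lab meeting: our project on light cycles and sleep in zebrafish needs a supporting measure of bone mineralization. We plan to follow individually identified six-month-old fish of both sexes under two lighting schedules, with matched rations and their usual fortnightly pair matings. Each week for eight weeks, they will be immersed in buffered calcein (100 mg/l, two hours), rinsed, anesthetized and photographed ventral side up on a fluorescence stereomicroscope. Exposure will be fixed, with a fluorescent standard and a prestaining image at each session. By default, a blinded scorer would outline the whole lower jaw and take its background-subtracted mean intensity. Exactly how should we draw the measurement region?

The region should contain signal from bone and as little as possible from anything else that could respond to lighting. Calcein binds accessible calcium, and a surface photograph adds together fluorescence from the bone and everything lying over it.

Lamp drift is covered by the standard, and scorer bias by blinding. Autofluorescence and label retained from earlier weeks appear in the prestaining image, so subtracting that image gives the newly acquired signal. Matched rations limit differences in feeding. None of these controls, however, removes fresh dye taken up by a structure other than bone.

That matters on the lower jaw, where adult male zebrafish carry breeding tubercles, keratinized epidermal structures that are hormone dependent and are shed and renewed. Whether they take up calcein strongly under these conditions is uncertain, but superficial keratinized structures can retain dyes, and even unstained ones could obscure the bone beneath. These fish are sexually mature and breeding, and photoperiod influences reproduction. A change in tubercles could therefore appear as a lighting effect on mineralization. Analyzing the sexes separately would not remove that effect among males. A whole-jaw mean also includes soft tissue between the bones, making it sensitive to jaw shape and tilt.

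Excluding bright spots image by image would introduce another bias, since it selects on the outcome. The exclusion must be anatomical and fixed, which costs little because the mean does not require the whole jaw.

The region should therefore be a narrow strip along each dentary, positioned from skeletal landmarks and avoiding the tubercle rows and pads with a margin. Its placement should be established on brightfield and stained views of males, then applied identically to both sexes and every session. The measurement is the standardized poststaining mean minus the prestaining mean in the same strips, averaged across sides. Outlining the whole jaw carries an avoidable risk of reporting a change in male skin as a change in bone.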